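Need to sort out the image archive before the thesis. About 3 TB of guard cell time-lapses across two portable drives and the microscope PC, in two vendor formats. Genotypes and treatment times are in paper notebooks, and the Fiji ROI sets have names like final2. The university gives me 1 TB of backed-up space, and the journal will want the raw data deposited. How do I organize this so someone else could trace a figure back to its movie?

Give every movie a permanent ID and build one spreadsheet linking it to its notebook entry, ROIs and figures. Before reorganizing anything, though, make a safe copy, starting with the microscope PC. Ask IT for more research storage, and failing that, buy two 6 to 8 TB drives. Copy everything to both, verify with checksums and keep them in different buildings. Use your backed-up 1 TB for the spreadsheet, analysis, notebook scans and as many of the movies behind your figures as fit.

Make folders called raw, analysis, figures and notebooks, with a short README explaining them. Keep the raw files read-only, in their vendor formats and under their original names, since renaming can break multi-file datasets. Fiji's Bio-Formats should read both, so convert to OME-TIFF only if the repository asks.

Give each movie one row, with an ID such as M0042, file path, series number, date, genotype, plant, treatment, addition frame, frame interval, notebook page and any reason for exclusion. Use that ID on everything derived from it, such as M0042_rois_v01.zip and M0042_traces_v01.csv. Each figure panel then gets a folder containing its plotting script or workbook and the plotted values, labelled with movie IDs and ROI versions.

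Work backwards from the thesis figures, leaving unused experiments with just one line per session. To identify the right final2, open it on the likely movie, rerun Multi Measure and compare with the numbers you plotted, noting any drift correction or background subtraction. If nothing matches, redraw the ROIs and update the figure.

For deposition, I'd use the BioImage Archive, which is free, takes large datasets and can hold them until publication. Zenodo suits code and tables, but its standard limit is 50 GB per record. Journals generally want only the data underlying the paper, though even that can take days to upload.

Finish one figure first and ask a labmate to find its movies unaided. Fix whatever trips them up before doing the rest.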